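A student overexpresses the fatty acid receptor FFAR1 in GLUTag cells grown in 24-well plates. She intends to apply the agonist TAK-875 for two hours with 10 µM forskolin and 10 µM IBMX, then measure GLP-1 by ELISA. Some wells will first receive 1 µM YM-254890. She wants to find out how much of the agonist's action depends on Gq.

Question 1: Would lower GLP-1 in the inhibitor wells establish Gq dependence?

Answer: No. YM-254890 reduces forskolin/IBMX-stimulated secretion in these cells regardless of the receptor being studied.

Question 2: Should she simply use less inhibitor?

Answer: Suppression remains at 100 nM. She should switch the stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA), whose response withstands the drug.

Question 3: What should she then compare?

Answer: She first verifies that the drug spares PMA alone and that TAK-875 adds measurable release. She then compares the agonist's percentage gain over matching PMA-only wells, with and without inhibitor.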